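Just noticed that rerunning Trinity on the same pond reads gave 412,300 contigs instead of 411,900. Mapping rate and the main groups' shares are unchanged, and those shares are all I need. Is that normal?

Yes, that's normal. Trinity isn't fully deterministic, as parallel processing can resolve ties slightly differently between runs, and 400 contigs is only about 0.1%. The differences are usually in weakly supported fragments and isoforms that carry few reads.

Your mapping rate and group shares are unchanged, so carry on with either assembly. Just keep that FASTA with its Trinity version and command, and don't mix counts or annotations between runs, because contig IDs won't correspond.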